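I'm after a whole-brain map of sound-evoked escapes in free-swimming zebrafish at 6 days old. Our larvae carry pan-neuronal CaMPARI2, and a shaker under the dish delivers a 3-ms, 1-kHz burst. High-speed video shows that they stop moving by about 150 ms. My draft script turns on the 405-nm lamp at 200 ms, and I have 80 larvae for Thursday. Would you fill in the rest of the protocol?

Change the lamp onset to 750 ms after the sound, with a 250-ms pulse. Although the fish will have long since stopped, CaMPARI2 labeling is usually best with onsets around 500-750 ms. Lighting right after the escape tends to give weaker maps that agree less between fish.

Not every lab finds this, so use Thursday to compare 250, 500, 750 and 1,000 ms, with about ten larvae each plus controls. Judge strength and consistency in auditory and reticulospinal regions chosen beforehand.

Run about 100 trials, 45 s apart, at a measured irradiance near 1.1 W/cm². Controls get identical sounds and flashes, except that each flash finishes as the sound begins. Verify that escape rates match across timings.

Afterward, align the brains to an atlas, take each region's red/green ratio, R, and compute log2(R / median control R) per fish. Look for green signal in the Mauthner cells before interpreting them, because pan-neuronal lines can miss them. Should the known escape regions look patchy, adjust the onset before the light dose.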